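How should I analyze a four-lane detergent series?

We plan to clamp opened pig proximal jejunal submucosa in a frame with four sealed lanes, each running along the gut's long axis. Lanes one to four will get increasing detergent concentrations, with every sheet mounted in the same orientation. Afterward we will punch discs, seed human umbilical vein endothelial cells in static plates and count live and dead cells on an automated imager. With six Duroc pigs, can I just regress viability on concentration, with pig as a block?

That regression cannot separate concentration from position, because each concentration always occupies the same part of the circumference.

Position matters in this material. It has smooth and wrinkled regions next to each other, and your cells can survive much better on the smooth one. Limited data put the possible gap at around 40 percentage points after a week. The reason is unknown, and both regions can pass residual DNA testing and look the same in histology and collagen imaging.

Your frame has the same weakness as cutting a sheet into two long strips and treating each differently. If lanes three and four lie on smooth tissue, stronger detergent may seem beneficial. If they lie on wrinkled tissue, it may seem much more harmful than it is. Blocking by pig does not remove this, and six pigs can agree beautifully on the wrong curve.

Change the setup as follows.

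1. Remove the serosa, locate the boundary between the textures and photograph it.
2. Cut lengthwise on that line, and divide each region into at least four pieces.
3. Randomly assign all four concentrations within each region of each pig, making eight groups.
4. Process the pieces in separate vessels or small clamps. You could keep your frame if the tissue fits crosswise, so that every lane crosses both regions. In that case, randomize concentrations to lanes for each pig and punch smooth and wrinkled discs separately.
5. Seed equally and image through day 7, since an early ranking may not last.
6. Fit viability against concentration separately for each region, keeping pig as a block and averaging replicate discs.

If you have already used the frame, check old photographs or remnants to see where the lanes fell, and redo any series in which concentration tracked position. Select your concentration from the new curve for the region you intend to seed.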